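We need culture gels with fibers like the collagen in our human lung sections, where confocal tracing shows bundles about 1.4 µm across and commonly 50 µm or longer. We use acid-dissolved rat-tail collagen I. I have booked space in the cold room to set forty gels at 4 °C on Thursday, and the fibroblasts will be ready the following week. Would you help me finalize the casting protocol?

Casting all forty cold risks labeling gels "lung-like" when their fibers are still too small. Crowding builds larger bundles, so use 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Stir roughly 400 mg/mL PEG in PBS into an equal amount of your collagen, neutralized and at 2.25 mg/mL. Hold at 37 °C for an hour, followed by two PBS rinses. Resist substituting higher molecular weights: at matched occupancy, fibers get shorter and narrower, conceivably from viscosity, while omitting PEG leaves them finest. Evidence is sparse, so check one gel against your sections first.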